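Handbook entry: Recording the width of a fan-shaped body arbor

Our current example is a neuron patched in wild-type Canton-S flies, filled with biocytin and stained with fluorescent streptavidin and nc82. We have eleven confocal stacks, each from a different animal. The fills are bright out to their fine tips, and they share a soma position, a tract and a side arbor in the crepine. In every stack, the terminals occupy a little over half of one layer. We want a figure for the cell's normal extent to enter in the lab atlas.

The usual approach is to measure each well-filled cell and take the average as normal, and its flaw is that repetition cannot expose an error that all the specimens share. That matters when every cell comes from one genetic driver line. A split-GAL4 line can apparently shorten the arbors it labels, although the evidence is thin and the cause is untested. With such material, you would check known cell types in the same line and confirm the target through an independent source.

These cells were filled through a pipette in wild-type flies. No driver was present while they grew, so the usual approach is right.

1. Confirm that the fills belong to one type, using the soma, tract and crepine arbor. Choosing cells by width would build the answer into the sample.
2. Inspect the terminal branches in each stack. They should end distinctly, because a gradual fade can mean that the tracer did not reach the tips. The bright fills described here meet this requirement.
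3. Outline the layer in the nc82 channel. The counterstain gives you boundaries that do not depend on the filled cell.
4. Measure the arbor and the layer along the same curved path, and divide arbor width by layer width. This ratio allows for differences in brain size and overall shrinkage.
5. Record where both edges of the arbor fall, since cells of equal width can occupy different territory.
6. Report the mean, standard deviation and range, and state that they come from eleven dye fills in eleven wild-type animals. Readers can then see both the variation and its source.
7. Enter the measured coverage in the atlas as the normal extent for this stock. Many neurons naturally occupy part of a layer, and this one needs no correction or additional driver crosses.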